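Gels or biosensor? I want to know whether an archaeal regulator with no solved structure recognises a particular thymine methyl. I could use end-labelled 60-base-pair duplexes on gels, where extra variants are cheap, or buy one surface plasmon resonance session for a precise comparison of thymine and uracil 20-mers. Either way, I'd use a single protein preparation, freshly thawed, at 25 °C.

Best answer: Differences in active protein would normally top the worry list, but one preparation handled consistently takes care of that.

Ask instead what a lone before-and-after number can tell you. When a fallback exists, taking away the normal mechanism changes little. Some targets of the bacterial enzyme DsbA get their disulfide bonds even in its absence, probably from air, and so don't look like targets.

Your fallback would be a reshaped protein–DNA complex, giving a precise false negative. Uracil can barely affect a phage repressor's affinity despite methyl recognition, apparently for this reason. Your regulator may or may not behave likewise.

Choose gels. Alongside T:A and U:A, measure C:G against 5-methyl-C:G, and run DNase I footprints with and without saturating protein. Rescue by methylation with a normal footprint favours recognition. A uracil pattern that differs only when bound means that its Kd can't isolate the methyl's contribution.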